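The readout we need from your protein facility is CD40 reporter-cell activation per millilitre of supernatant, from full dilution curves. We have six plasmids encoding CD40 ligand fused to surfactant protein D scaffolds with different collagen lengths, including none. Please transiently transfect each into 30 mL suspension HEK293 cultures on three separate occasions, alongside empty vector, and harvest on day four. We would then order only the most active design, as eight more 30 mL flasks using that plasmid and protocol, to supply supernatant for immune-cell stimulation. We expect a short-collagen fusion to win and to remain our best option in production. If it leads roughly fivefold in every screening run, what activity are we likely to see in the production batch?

The quantity to predict is the winner's activity per millilitre when it is made again. Choosing the best of six noisy measurements tends to overestimate it, so selection bias comes first. That bias matters when the gaps between designs are comparable to the variation between runs. A roughly fivefold lead repeated in three separate transfections is very unlikely to arise that way, so little regression is expected.

The next possibility is that production differs from screening. Larger vessels could alter aeration, transfection and yield, but production here uses the same 30 mL cultures, plasmid, protocol and harvest day. The eight flasks are further replicates of the screened condition. Pooling them would average flask differences, although variation shared across a batch, such as cell condition, would remain.

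The lead could also reflect better secretion, more effective receptor clustering or both, since collagen length can affect expression and assembly. This would matter for ranking potency per molecule. The product is supernatant, however, so activity per millilitre already combines those effects appropriately. Full dilution curves prevent reporter saturation from distorting the comparison, and empty vector accounts for background from conditioned medium. Immune cells may need a different working dilution from the reporter, but that does not alter the expected reporter titre.

Production should therefore yield about 240 mL, before harvest losses, with approximately the winner's mean screening activity per millilitre. The spread of its three screening values gives a rough guide to batch variation, and its expected advantage over the runner-up remains about fivefold. If the short-collagen fusion leads as described, the eight flasks should be ordered as planned.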